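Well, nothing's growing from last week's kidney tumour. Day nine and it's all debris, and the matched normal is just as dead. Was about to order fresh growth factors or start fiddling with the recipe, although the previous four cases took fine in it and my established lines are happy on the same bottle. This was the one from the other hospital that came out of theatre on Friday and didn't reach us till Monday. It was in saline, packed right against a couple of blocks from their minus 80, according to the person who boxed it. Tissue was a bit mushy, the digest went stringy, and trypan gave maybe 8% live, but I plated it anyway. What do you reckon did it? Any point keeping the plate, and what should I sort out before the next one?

The journey almost certainly killed it. Tissue packed against minus 80 blocks probably froze and thawed without cryoprotectant, and three days in saline would have done further damage. The mushiness and stringy digest, which is DNA from dead cells, both fit. Your other lines are happy on that bottle, so leave the recipe and growth factors alone.

The plate is very unlikely to recover. If you can find any bright, intact clusters, feed with 10 µM Y-27632 for another week or two. Otherwise, bin it.

Before the next case, agree these with the sending hospital:

- Supply tubes of transport medium, such as Advanced DMEM/F12 with HEPES, antibiotics and 10 µM Y-27632, so tissue goes straight in.
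- Ship at 2 to 8°C with fridge-cold gel packs and padding around the tube. A ready-made kit marked "Do not freeze" helps.
- Aim to process within 24 hours, or 48 at a push, with a call from theatre and a named recipient.
- For Friday cases, book a same-day courier. Failing that, have them slow-freeze 1 to 2 mm pieces in freezing medium with 10% DMSO and ship on dry ice the following week.

It's also worth asking whether their biobank viably froze any of this tumour, as that could give you a second attempt.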